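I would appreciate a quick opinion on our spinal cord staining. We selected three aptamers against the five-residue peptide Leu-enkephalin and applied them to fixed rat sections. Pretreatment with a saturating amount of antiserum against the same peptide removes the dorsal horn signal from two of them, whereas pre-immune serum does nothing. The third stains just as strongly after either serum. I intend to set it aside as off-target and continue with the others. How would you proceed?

I would do as you propose. Surviving signal can be genuine when a peptide is long enough, at around 14 residues, to hold an antibody and an aptamer at separate sites. Yours has only five, so a bound antibody leaves no realistic room for a second binder. The two blocked aptamers also show that the antiserum worked in your sections. Record the third as probably off-target, with no need for a simultaneous-binding assay. Compare the remaining two at matched concentration and exposure, and continue with whichever gives more signal over background.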